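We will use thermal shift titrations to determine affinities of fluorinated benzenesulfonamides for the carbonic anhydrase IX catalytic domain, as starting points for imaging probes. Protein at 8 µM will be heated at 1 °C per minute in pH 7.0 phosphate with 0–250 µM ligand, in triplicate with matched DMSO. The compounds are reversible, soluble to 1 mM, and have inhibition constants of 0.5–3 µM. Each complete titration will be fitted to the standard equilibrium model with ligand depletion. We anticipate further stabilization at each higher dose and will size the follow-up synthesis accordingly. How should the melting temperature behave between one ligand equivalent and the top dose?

The first thing to settle is whether one equivalent marks any kind of endpoint. With 8 µM protein and dissociation constants near your inhibition constants, 8 µM ligand would occupy only about 55 to 80 percent of sites before heating. Even near full occupancy, stabilization should continue, because unfolding requires giving up the ligand, and that costs more free energy as the free concentration rises. The relevant term is RT times the logarithm of one plus free ligand over Kd, which has no ceiling.

Could something flatten the curve despite real binding? Precipitation would cap the free concentration, but your top dose is a quarter of the stated solubility. Covalent or extremely slowly released ligands can give separate free and bound transitions instead of one moving midpoint, but reversible micromolar sulfonamides should exchange quickly relative to 1 °C per minute. Binding to unfolded protein could also produce a plateau, though it should be weak here, since recognition depends on an intact zinc site.

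Could the temperature rise for some other reason? Matched DMSO removes the obvious dose-linked artefact, and phosphate holds its pH well during heating. Sulfonamide binding is coupled to protonation, so your constants will be observed affinities at pH 7.0, but that doesn't alter the expected shape. Depletion matters at the low end, and your model already includes it.

I'm therefore fairly confident that the melting temperature will keep rising from 8 to 250 µM, becoming roughly linear against the logarithm of concentration, with no true plateau. Expect a few degrees per tenfold increase, depending on the unfolding enthalpy, so it will appear to bend over on a linear axis. Go ahead with the titrations and plan the synthesis as intended.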